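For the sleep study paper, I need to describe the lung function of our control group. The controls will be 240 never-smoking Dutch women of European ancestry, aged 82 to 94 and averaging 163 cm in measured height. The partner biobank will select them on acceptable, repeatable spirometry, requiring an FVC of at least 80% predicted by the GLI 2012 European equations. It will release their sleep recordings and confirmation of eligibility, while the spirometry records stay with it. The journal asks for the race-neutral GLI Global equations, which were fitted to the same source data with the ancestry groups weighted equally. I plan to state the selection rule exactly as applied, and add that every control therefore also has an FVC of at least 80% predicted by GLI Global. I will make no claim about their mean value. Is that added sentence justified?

The word "therefore" holds only if the GLI Global prediction is no higher than the European prediction for every woman who could be selected. Her measured FVC is the same under both, so everything depends on the denominator. Poor blows are excluded by the quality criteria, and although height loss in old age affects predictions, the same measured height enters both equations. Neither issue decides the matter.

For people of European ancestry, Global predictions are generally lower, because equal weighting gives more influence to groups with smaller average volumes at a given height. That usually raises percent predicted. But does it have to at ages 82 to 94? The Global equations were fitted afresh, with their own dependence on age and height, so they are not the European values multiplied by a constant. Reference data at these ages are sparse and come largely from people of European ancestry. There are few very old people from other groups to pull the curve down, and its shape near the edge of the data is sensitive to the fitting. The usual gap could close or reverse just where my controls lie.

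Even a small reversal would matter. If the Global prediction were 3% higher for some age and height, a woman at 81% by the European equations would be at about 79% by Global, and anyone like her below 82.4% would fail. Among 240 women selected with a cutoff of 80%, some will probably sit that close, and one is enough to make my sentence false. An ordinary average height does not protect the individuals, and confirmation of eligibility tells me nothing about their margins.

I cannot say that any control actually falls below the threshold, but I am sure that the selection rule and shared source data alone do not establish the claim. I will drop the added sentence, report the rule as applied, and ask the biobank to calculate how many controls reach 80% by GLI Global, which requires releasing only a count.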